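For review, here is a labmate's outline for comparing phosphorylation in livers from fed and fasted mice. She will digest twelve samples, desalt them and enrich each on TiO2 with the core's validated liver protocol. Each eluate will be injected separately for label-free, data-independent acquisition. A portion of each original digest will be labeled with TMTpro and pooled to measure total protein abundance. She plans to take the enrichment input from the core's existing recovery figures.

The plan is sound. Borrowed recovery figures become unreliable when peptides receive TMT before enrichment, since tagged phosphopeptides tend to pass through TiO2 and can also escape Fe3+-NTA. Here, TMTpro goes only into the portions used for protein abundance, and those never touch the beads. The material being enriched is unlabeled liver digest, exactly what the core validated.

No extra recovery pilot or buffer change is needed. She should keep the peptide-to-bead ratio consistent, randomize the processing and injection order, and proceed with the established protocol and input.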